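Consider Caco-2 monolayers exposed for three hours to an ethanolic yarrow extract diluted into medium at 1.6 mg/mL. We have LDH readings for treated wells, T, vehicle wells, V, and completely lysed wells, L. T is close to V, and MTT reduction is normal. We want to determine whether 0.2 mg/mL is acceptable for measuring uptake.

Most people would extrapolate downward. Since T ≈ V + f(L − V), the fraction released is f = (T − V)/(L − V). Extrapolating requires that f never fall as dose rises. But cells respond to available material, which precipitation might reduce, so f could peak at intermediate doses before MTT declines. That mechanism remains unproven.

Therefore measure f at doublings from 0.025 to 1.6 mg/mL with ethanol fixed. Accept 0.2 only if it and every lower dose give f ≤ 0.1. Spin cell-free mixtures too: fractional absorbance loss increasing with dose indicates precipitation.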